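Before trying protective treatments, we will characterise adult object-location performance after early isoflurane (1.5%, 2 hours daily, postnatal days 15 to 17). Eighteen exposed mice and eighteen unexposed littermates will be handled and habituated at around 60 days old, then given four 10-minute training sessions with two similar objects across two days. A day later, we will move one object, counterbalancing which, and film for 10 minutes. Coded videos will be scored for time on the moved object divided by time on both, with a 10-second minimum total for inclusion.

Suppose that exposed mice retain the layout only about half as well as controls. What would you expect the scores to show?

By the time your mouse enters the test, it has been free of isoflurane for about six weeks, is used to being carried, and has spent 40 minutes with the objects. After a day in its home cage, it should be calm enough to explore and must rely on long-term memory to notice the move, which is the state you want to measure.

I did wonder whether early anaesthesia might leave it less active or less interested in objects. Your ratio cancels a general change in exploration, however, and counterbalancing handles preference for one object. To distort the result, exposed mice would need to explore so little that many fail the 10-second minimum, barely sample the layout during training, or actively avoid change. Those are unlikely after habituation and four sessions, and total exploration times and exclusions by group would reveal the first two.

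The mouse also learns during the test. It investigates the displaced object most in the first few minutes, then spreads its attention more evenly as the new position becomes familiar. A 10-minute score therefore dilutes the preference in both groups. Erasing it would take a lot of indiscriminate late exploration, whereas interest in both objects usually wanes, so early visits carry considerable weight. A prespecified look at the first five minutes would be a useful secondary measure.

I would expect exposed mice to score lower than controls, but probably still above the chance value of 0.50. As rough figures, controls might average 0.65 to 0.70 and exposed mice 0.57 to 0.60, with similar total exploration and overlapping individual scores. It is the margin above chance that shrinks, and it need not halve exactly. With a standard deviation of roughly 0.10, eighteen per group gives you a fair, though not assured, chance of detecting that gap in a direct comparison.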